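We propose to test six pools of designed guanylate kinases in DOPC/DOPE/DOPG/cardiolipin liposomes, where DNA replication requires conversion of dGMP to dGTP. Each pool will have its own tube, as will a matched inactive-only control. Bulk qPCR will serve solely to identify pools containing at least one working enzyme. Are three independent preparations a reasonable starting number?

Background kinase activity in the reagents is the obvious objection, but your inactive-only control accounts for it. I thought longer about unlike genotypes sharing a suspension, because a mobile product can make its recipients look productive. In roots, a fluorescent reporter can enter adjoining cells and suggest gene activity where there is none.

Your membrane does allow inactive templates to amplify beside producers, probably through nucleotide leakage. Anyone selecting individual variants should therefore start with 30 mol% cholesterol and test mixtures of separately loaded liposomes.

However, cross-feeding requires a producer in the tube, and whether one exists is all that you ask. Borrowed nucleotide cannot turn a wholly inactive pool positive. Keep your membrane, run the three preparations, and report the pools that reproducibly amplify above the control.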